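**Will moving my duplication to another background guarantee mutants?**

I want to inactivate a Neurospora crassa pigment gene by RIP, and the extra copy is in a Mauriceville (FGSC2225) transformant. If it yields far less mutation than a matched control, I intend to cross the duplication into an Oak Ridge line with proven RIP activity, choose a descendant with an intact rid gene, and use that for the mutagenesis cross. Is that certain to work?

RIP alleles arise when a nucleus carrying duplicated sequence goes through the premeiotic stage of a cross and the copies pick up C-to-T changes. A proficient mate doesn't ensure this. Mauriceville's native repeats get very little RIP even with one, probably owing to a natural rid defect. An engineered duplication could behave differently, so your initial comparison is worthwhile.

If it shows a deficiency, moving the duplication is the right first thing to try, but an intact rid sequence may not be enough. Test the descendant itself.

Take it and a proven strain of the same mating type carrying the same duplication, and cross both to one proficient partner. From each cross, sequence the duplication in 10 to 20 progeny that inherit it, looking for clustered C-to-T or G-to-A changes.

If neither cross shows RIP, the test tells you nothing and needs a working control. If yours shows much less than the control, rebuild the duplication directly in the proven strain. If they are similar, go ahead and screen for your pigment mutants.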